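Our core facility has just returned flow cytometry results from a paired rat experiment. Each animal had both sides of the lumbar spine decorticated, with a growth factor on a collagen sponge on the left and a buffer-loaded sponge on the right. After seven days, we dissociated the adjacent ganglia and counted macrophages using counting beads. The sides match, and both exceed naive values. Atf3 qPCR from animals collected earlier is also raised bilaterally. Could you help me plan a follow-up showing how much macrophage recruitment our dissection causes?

Pairing estimates what the growth factor adds, but both sides received a sponge, so any sponge effect cancels in that comparison. Against naive rats, it is bundled with the dissection. This matters because collagen carrying only buffer can increase macrophages in ganglia it probably never touches. Bilateral Atf3 induction does not resolve the matter, as dissection alone can give an equally strong injury signal with a smaller macrophage response.

Run naive rats, rats decorticated bilaterally with nothing implanted, and rats decorticated bilaterally with buffer sponges. Use separate animals, since the reach of the implant's effect is uncertain. Measure Atf3 on day 1 and macrophages per ganglion on day 7, keeping digestion and gating identical.

The number you want is the implant-free operated count minus the naive count. The buffer-sponge count minus the implant-free operated count belongs to the sponge and buffer together.

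Support for this effect is narrow and rests on tissue staining, so confirm your result with ED1-positive cells per area in ganglion and nerve sections.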